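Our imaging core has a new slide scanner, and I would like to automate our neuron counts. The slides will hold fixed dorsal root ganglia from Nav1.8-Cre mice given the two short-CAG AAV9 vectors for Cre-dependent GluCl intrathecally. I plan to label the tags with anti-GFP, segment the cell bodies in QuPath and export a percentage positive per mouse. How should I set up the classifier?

Establish that there are two populations to classify before you train anything. These GluCl tags stain faintly in fixed ganglia, even with working channels, and software will return a precise-looking percentage however badly the cells overlap with background.

Scan a small batch from injected and uninjected mice at one exposure, storing the neighbouring sections RNase-free. Export per-cell intensities and sweep the cutoff. You need a distinct positive cluster, other cells that match uninjected tissue, and a nearly constant count. If you get all three, automate the antibody count, accepting that very dim cells may escape it.

Otherwise, give the scanner RNAscope slides, which provide countable signal for this system. After peroxide and protease, apply the eGFP probe for 2 hours at 40°C, amplify, and develop with TSA Vivid 520. Program the classifier to accept neurons above the mean plus two standard deviations of matching negative-probe slides. Label that output as tag mRNA from either subunit.

For both routes, put injected Cre-negative ganglia through the same pipeline and report their leak beside your main percentage.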